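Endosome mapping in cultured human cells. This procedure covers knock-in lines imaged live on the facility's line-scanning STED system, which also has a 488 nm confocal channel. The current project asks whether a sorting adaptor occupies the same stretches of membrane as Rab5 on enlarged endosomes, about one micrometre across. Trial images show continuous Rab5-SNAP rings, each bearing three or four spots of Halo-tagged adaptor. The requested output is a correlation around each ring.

Three or four spots per ring can locate the adaptor, but they are unlikely to give a usable intensity profile. Partial labelling and low STED photon counts leave much of the pattern to chance, which lowers the correlation.

1. Move Halo to Rab5 and image it by STED with silicon rhodamine. The protein that defines the outline needs the best labelling, and Halo usually outperforms SNAP.
2. Fuse the adaptor to GFP and record it confocally. This avoids incomplete dye labelling and pools more molecules per resolved spot.
3. Interleave the channels and check registration, because endosomes move.
4. Pilot the dimmest condition. The preference for GFP rests on observed signal quality, so verify it in these cells. Repeat frames reveal photon noise but not missing labels.
5. Trace the Rab5 ring, sample both channels and calculate Pearson's r. Compare it with circularly shifted profiles to judge chance agreement.
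6. Report adaptor intensity alongside r, since abundance affects the coefficient. Limit conclusions to confocal resolution, roughly 250 nm, and keep the adaptor-Halo line for confirming location.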